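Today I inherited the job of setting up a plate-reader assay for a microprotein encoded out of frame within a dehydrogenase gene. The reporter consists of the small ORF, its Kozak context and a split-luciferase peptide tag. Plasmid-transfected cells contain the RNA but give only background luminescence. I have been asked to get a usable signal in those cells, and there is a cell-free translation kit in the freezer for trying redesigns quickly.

I suspect ribosomes could be passing this start. Native sequence farther upstream can improve recognition enough to outweigh its extra AUGs, and our reporter has none of it. I will compare the current design with the complete native leader, both intact and with its AUGs mutated, holding everything downstream constant and measuring luminescence alongside mRNA.

I must rank them by plasmid transfection, because the benefit can fade with delivered mRNA and invert in the kit. Precedent is thin, so I will trust a gain only if mutating the microprotein's start abolishes the signal.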